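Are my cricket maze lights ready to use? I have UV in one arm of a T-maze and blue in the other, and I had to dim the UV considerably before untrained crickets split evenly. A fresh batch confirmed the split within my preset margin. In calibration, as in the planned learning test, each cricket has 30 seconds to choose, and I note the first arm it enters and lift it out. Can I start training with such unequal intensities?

Yes, go ahead. Dimming causes trouble when you balance time spent and one colour holds animals longer. That colour then tends to be turned down until fewer animals enter it first, so equal totals conceal a biased choice.

You counted first entries and removed each cricket immediately, so length of stay never influenced your settings. Your test also uses the same readout and time limit as your calibration. Unequal intensities are unsurprising, since sensitivity varies with wavelength. Keep the settings and start training alongside your usual controls.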